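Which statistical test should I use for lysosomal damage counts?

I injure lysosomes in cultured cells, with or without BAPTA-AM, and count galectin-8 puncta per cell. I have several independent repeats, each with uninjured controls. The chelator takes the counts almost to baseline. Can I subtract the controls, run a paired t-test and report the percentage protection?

Check that it is protection first. Galectin-8 recruitment can depend on local Ca²⁺ leakage, so BAPTA-AM may erase your puncta even when the membranes are just as damaged. Subtracting controls will not fix that.

Co-stain for galectin-3, which is still recruited under chelation, and an organelle marker. Run vehicle, BAPTA-AM and equimolar EGTA-AM, a slower chelator, each with and without an injury that gives clear, unsaturated galectin-3 labelling in vehicle. Segment the channels independently.

For every arm and repeat, take mean galectin-3-positive compartments per injured cell minus the uninjured mean. Use fractions if organelle numbers differ. Run your paired test on those differences, and report galectin-8 separately as a response.

If only galectin-8 drops, suspect failed recruitment. If both drop, confirm protection with a preloaded dextran release assay. Galectin-3 favours extensive damage, so use dextran if small holes matter too.

The evidence comes from macrophage phagosomes and is not established for chemical injury such as LLOMe. Your co-stain will help show whether your system behaves similarly.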